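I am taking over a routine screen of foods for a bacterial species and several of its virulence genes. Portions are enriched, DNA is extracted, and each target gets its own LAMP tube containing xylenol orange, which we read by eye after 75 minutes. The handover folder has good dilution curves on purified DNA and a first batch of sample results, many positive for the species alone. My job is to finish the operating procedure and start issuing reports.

I should validate every primer set in spiked food and, until that is done, confirm colour negatives in species-positive samples by another readout. Yellow requires a pH drop from roughly 8.5 to under 6.7. A weak reaction can make product and still fall short. This may affect only one target, so the folder's curves, strong controls and a yellow species tube cannot vouch for the rest.

1. I will spike replicate portions of target-free food in tenfold steps from 1 to 10,000 CFU, covering each target, and use our normal enrichment and extraction.
2. I will record colour, run the same reactions on a gel, and test the same extracts by qPCR or buffered LAMP. Finished tubes must be opened away from the setup bench. A ladder without yellow means that the readout failed, whereas detection only by the independent assay suggests poorer amplification.
3. I will flag any target whose limit is worse by colour. Slow sets deserve particular attention. A missing loop primer might contribute, though that explanation is untested.
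4. For flagged targets, I will try 90 minutes and titrate the dye over 0.03–0.12 mM on weak positives, since excess dye can mask them. Neither change is a guaranteed fix, so I must recheck the spiked extracts and negative controls afterwards.
5. On real samples, I will calculate each target's sensitivity as the number positive by both colour and qPCR divided by all qPCR positives, with a confidence interval. A nonsignificant difference among a few positives will not establish equivalence.

The reporting rule matters most. Species-positive samples get qPCR or buffered LAMP for any colour-negative target that is flagged or unvalidated. A gel can expose hidden product, but an empty lane is less conclusive. Without a retest, I will write "not detected by colour, unconfirmed". Targets that match the reference in our food need no routine confirmation.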